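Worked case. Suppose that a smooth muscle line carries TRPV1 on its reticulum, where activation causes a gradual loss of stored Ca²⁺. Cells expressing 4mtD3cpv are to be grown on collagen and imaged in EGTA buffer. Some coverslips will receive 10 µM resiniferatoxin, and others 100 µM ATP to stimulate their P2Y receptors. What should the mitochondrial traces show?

The two stimuli deliver at very different rates. A burst outruns clearance, whereas a dribble is largely removed as it comes, so detecting the first says little about the ability to detect the second.

ATP supplies the burst and should shift the ratio. The TRPV1 leak must compete with SERCA, and its trace may well be flat, inviting the mistaken conclusion that this Ca²⁺ bypasses mitochondria. H9c2 cells give that false negative, probably in part because the sensor's affinity is too low. In smooth muscle it remains a prediction.

To test it, give up the ratio and use the more sensitive mito-R-GECO1, with vehicle and pH controls. Retain the 10 µM dose, which reticular TRPV1 may require. Sample every 5 seconds over the first few minutes, because at 30 minutes matrix Ca²⁺ may have dropped below baseline, as it does in H9c2 cells.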